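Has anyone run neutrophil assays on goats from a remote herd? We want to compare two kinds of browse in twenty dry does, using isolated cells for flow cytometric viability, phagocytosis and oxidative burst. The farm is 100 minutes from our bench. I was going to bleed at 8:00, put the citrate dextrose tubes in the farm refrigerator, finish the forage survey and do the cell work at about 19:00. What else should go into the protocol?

Get the blood to the bench in the morning. Neutrophils have short lives, and chilling does not keep them intact all day. In cattle blood, expect roughly one in five to be dying or dead after six hours, and a third or so to be apoptotic after twelve. Citrate dextrose holds no real advantage over EDTA. The usual working limit for cattle is three hours to the start of isolation. It is based on few healthy animals, so treat it as a starting point that needs checking in goats.

1. Work backwards from 11:00. Your bleeding time is three hours less the journey, packing, handover and some slack. With 100 minutes on the road and 40 for the rest, you get 40 minutes.
2. Pay someone to take the tubes while you survey. Alternatively, survey first and bleed just before leaving, provided the interval from feeding stays constant, or isolate at the farm. If twenty does will not fit, use two mornings with both diets represented on each.
3. Alternate diets at the gate and write down when each tube is drawn and processed. Phagocytosis readings can move even during a short wait.
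4. Identify the cells with a granulocyte marker that works in goats, and add annexin V and propidium iodide. Gate out debris only, as a tight scatter gate loses dying cells. Report the share of all neutrophils that is negative for both stains. A dye exclusion count would pass early apoptotic cells as healthy.
5. Keep glucose in the assay medium constant and report it. It can raise burst and might mask a dietary impairment, so consider testing with and without it.
6. Validate first by drawing two tubes from each of several does. Isolate one immediately and the other at your longest planned delay, then compare function and count the individual preparations reaching your threshold, such as 80% viability. Shorten the delay if they fall short.

In the real experiment, graph each outcome against waiting time before interpreting a diet effect.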